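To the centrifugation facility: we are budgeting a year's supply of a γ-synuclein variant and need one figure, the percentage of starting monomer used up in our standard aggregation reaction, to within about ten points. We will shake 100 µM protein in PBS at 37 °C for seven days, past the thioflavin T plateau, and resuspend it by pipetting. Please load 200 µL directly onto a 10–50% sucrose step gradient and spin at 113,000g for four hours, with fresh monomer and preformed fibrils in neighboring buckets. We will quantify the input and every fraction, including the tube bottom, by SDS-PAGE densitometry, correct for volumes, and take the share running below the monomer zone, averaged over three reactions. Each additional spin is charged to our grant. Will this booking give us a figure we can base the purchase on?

We are equating material below the monomer zone with monomer used up, so let's see whether the spin separates the two. Synuclein monomer typically sediments at a little over 1 S, which means only about 2 mm of travel in water under these conditions, and less in sucrose. It should stay near the top while fibrils move well down or pellet. Pelleting does no harm because we collect the tube bottom, and the neighboring buckets show us where each form runs.

Could oligomers mislead us? Larger ones should move clear of the monomer, while very small ones may overlap with it. They would have to hold around a tenth of the protein to use up our tolerance, and nothing stated suggests that after a week of shaking. Aggregates might also release monomer on dilution, but mature fibrils generally do so slowly, and the fibril control would show substantial breakdown.

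We might worry that γ-synuclein aggregates reluctantly, or that the thioflavin plateau leaves plenty of protein soluble. That would simply give us a low percentage, since we measure protein directly and never assume full conversion. Loading the resuspended reaction without a clearing spin also means we don't discard the largest aggregates beforehand.

Then there is the gel. Assuming a mass near 13 kDa, we load about 260 µg, which is plenty to detect across the fractions. Fibrils that stick to plastic or resist SDS could be undercounted, but measuring the input and every fraction gives us a recovery check. That check is strongest if the input is unaggregated, since an aggregated sample could be undercounted in the same way. Three reactions will then show whether preparation variability is acceptable.

We can go ahead with this booking, with good confidence that it will give a budgeting figure within about ten points and no reason to pay for extra spins. We should just take the input sample before shaking begins, so that recovery is judged against the true starting monomer.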